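A treatment meant to remove an obstacle can also remove something you needed. Biochemists precipitate proteins and unfold them in urea to speed their entry into isolated mitochondria. Yet those with strong targeting sequences can then enter less well, probably because loosely attached helpers have been stripped away. Whether the treatment pays depends on the protein. Now consider a botanist's choice.

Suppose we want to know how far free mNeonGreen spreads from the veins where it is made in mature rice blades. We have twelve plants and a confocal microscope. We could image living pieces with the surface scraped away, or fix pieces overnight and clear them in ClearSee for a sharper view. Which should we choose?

Clearing, like unfolding, improves access at the risk of losing whatever is insecurely held. Here the casualty is the signal itself. The faint edge of the spread would probably vanish first, and we would conclude that the protein hardly moves.

You might trust overnight fixation to prevent that, but survival is a particular fact about each reporter. In these blades, 1.5 hours protects mTurquoise2, mKOκ and tdTomato, and mClover3 needs scraping plus three hours. Neither scraping nor overnight fixation adequately protects mNeonGreen.

So image it alive. Scrape the upper face of a wet 4 cm piece two or three times, check that your cells are intact, and mount it promptly in phosphate-buffered saline, scraped face towards the objective.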